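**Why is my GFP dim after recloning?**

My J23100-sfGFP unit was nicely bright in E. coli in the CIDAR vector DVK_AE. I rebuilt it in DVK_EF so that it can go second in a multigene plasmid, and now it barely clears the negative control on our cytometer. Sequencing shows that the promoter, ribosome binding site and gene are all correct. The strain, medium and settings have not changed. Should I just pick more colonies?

More colonies are unlikely to help. You swapped upstream fusion site A for E, and RNA polymerase contacts those four bases. For J23100, expect that swap to cost roughly tenfold or more. Put the unit back behind A if you can. If you need E, add 36 random bases between E and the promoter by inverse PCR. Run about two plates of clones alongside your bright original, then retest and sequence those that match it. Don't rely on a hand-designed neutral spacer, as those behave unpredictably. Recheck brightness in the multigene plasmid.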